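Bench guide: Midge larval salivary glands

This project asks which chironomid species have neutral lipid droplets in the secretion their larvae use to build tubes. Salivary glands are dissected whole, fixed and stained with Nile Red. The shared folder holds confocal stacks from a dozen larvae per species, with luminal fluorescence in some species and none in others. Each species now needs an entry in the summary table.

1. List dark species as unknown. Their gland walls may block dye in every larva, even when relatives stain well.
2. Nick more glands and restain, because direct contact is the real test. Image retained secretion beside the nick, and treat a positive species identically to check that droplets survive.
3. Add differential interference contrast imaging, which needs no dye entry, and a chemically different stain, in case Nile Red itself fails.
4. Record presence for luminal droplets staining as neutral lipid. Record absence only when opened glands fail with both dyes and no comparable droplets are visible. Leave mixed results unknown.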